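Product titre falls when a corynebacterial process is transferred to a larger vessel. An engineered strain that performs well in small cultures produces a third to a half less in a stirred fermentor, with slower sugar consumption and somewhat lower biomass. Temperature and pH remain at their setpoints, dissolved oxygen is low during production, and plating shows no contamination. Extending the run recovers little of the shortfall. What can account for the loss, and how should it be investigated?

Oxygen limitation is the likeliest cause, since it slows growth and diverts carbon into lactate, succinate and acetate. Measure those acids alongside sugar and product at both scales, then repeat with dissolved oxygen held near 30% through more agitation, airflow or oxygen enrichment. Recovery of titre would confirm it. If transfer capacity is exhausted, feed more slowly to reduce demand.

If the loss persists, consider poor mixing, which creates local sugar, pH and oxygen extremes that one probe misses, and then carbon dioxide accumulation. Better feed placement helps the first, while more airflow and less back pressure help the second.

Run parallel flasks with the fermentor's own inoculated medium. If these also underperform, examine medium sterilisation, seed quality and loss of the construct over the extra generations. For Δldh C. glutamicum under ammonia pH control, also check whether the fermentor recipe omits urea, since restoring 5 g/L can improve its growth at low oxygen.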